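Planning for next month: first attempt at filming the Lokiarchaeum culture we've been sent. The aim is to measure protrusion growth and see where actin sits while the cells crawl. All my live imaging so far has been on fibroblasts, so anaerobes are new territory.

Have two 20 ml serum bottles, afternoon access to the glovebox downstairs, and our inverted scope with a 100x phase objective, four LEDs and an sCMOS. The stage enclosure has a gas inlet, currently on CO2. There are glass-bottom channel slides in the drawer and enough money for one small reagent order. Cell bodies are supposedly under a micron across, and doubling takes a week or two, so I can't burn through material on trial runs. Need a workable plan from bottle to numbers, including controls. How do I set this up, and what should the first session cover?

Seal the cells into slides inside the glovebox, and use the first session to get unlabelled cells crawling in phase contrast. Add actin labelling once that works.

1. Order the original SPY650-FastAct, resazurin and sealant. Check the probe name carefully: FastAct labels Lokiarchaeum cell bodies and moving protrusions, but FastAct_X and SiR-actin barely stain them, possibly because they bind this divergent actin poorly. Ask the senders for spent medium, growth conditions and pictures of the companion organisms.

2. Degas slides, plugs and tips in the glovebox for at least 48 hours, because plastic releases oxygen. Rehearse with reduced medium plus 1 µg/ml resazurin on the stage. If it turns pink, improve the seal or use an all-glass chamber. Switch the enclosure to nitrogen, with room ventilation checked, and match the culture temperature, usually about 20 °C.

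3. Keep one bottle untouched. Withdraw 0.2 ml from the other with a gas-flushed syringe and wide needle, without spinning or vortexing. Fill two channels, seal and allow at least 90 minutes for attachment. Start with bare glass, since sticky coatings can hinder crawling.

4. In session one, film several fields every 5 to 10 seconds for 20 minutes, using dim light and 20 to 50 ms exposures. Success means protrusions are still moving after two hours. If nothing attaches, try dilute poly-L-lysine.

5. In session two, compare FastAct diluted 1:1,000 directly into culture, a fivefold lower dose and matched DMSO. Allow at least three hours of anoxic incubation, so load early in your glovebox slot. Take fluorescence every 30 seconds, starting with 50 ms at about 640 nm. The DMSO channel reveals autofluorescence, while labelled fields filmed only in phase separate probe effects from light damage. Companion cells should stay dark. If labelling fails, fix after filming and ask the senders about a lokiactin antibody, which is also your best specificity check.

6. In Fiji, correct drift, trace protrusions from base to tip and track cell bodies. Report extension rate and crawling speed from unstained cells, because FastAct may roughly halve protrusion growth speed. Check the slowdown against your DMSO channel. Use stained cells for fluorescence along each protrusion, whose width will be unresolved. Aim for 20 to 30 cells per condition over three sessions, averaging per cell.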